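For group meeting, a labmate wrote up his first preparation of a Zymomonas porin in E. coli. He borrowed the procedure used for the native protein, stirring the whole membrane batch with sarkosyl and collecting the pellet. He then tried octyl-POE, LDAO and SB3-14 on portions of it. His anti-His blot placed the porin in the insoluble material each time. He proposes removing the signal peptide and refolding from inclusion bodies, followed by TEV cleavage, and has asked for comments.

The proposal is premature, because all three extractions inherited the same pretreatment. Sarkosyl can render a porin in E. coli membranes insoluble in the very detergent that extracts it when used first. These failures therefore say little about folding, and the procedure's record in Zymomonas does not rule this out.

He should make new total membranes and withhold sarkosyl from half. Portions of each half should rotate overnight at 4 °C in 1% SB3-14 or 5% Elugent, followed by one hour at 100,000 × g. A blot with the same share of every pellet and supernatant, plus the sarkosyl wash, will show where the protein goes. That check matters because the effect is documented for only one porin, while sarkosyl serves many others well.

If direct extraction succeeds, he can keep his construct and remove inner membrane contaminants by nickel chromatography and gel filtration. He should first try TEV in each detergent, since SB3-14 can block cleavage that Elugent permits. The purified protein's oligomeric state and its mobility before and after boiling can then address the folding question.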